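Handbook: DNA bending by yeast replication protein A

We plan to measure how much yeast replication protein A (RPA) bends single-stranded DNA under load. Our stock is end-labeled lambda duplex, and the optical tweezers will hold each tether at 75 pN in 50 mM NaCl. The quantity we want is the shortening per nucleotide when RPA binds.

Most people would overstretch the duplex and add protein. However, melting leaves the complement attached, and it can contribute to the signal. At 80 pN in 50 mM NaCl, APOBEC3G shortens melted duplex about ten times more than a true single strand. That excess is unproven for RPA, so start with a substrate that excludes it.

1. Tether the DNA by both ends of one strand, so that it survives losing the other.
2. Hold it at 50 pN and add T7 DNA polymerase in its reaction buffer without dNTPs. Its exonuclease activity removes the complement, which makes this the essential step.
3. Rinse into measurement buffer and check that the stretching curve has no overstretching plateau, because a plateau reveals leftover duplex.
4. Record the extension at 75 pN before and after adding near-saturating RPA, so that force is matched and coverage is high.
5. Divide the decrease by the number of nucleotides, so that tethers can be compared.

Base the bending estimate on this single-strand value alone.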